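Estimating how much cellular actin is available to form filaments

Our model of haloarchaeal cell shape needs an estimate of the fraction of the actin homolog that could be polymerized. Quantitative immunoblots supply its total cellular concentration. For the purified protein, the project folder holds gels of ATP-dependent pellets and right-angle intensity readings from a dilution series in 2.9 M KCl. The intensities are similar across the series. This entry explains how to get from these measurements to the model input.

Level readings alongside ATP-dependent pellets can arise because haloarchaeal actin polymers may scatter undetectably without crowding. Reading them as an absence of polymer would wrongly set the modeled fraction to zero.

1. Retest the highest concentration with 3 mM MgATP, with and without about 17.6% PEG 8000, to make assembly visible. That amount comes from one protein, so adjust it as needed.
2. Check ADP controls, protein-free blanks and crystal formation, because aggregates and salt also scatter.
3. Repeat the series with PEG, reading at 315 nm after three hours at 37 °C and again later to verify completion.
4. Fit blank-corrected intensity to I = b + m·max(0, C − Cc), with total protein C, baseline b and slope m, to obtain the critical concentration Cc.
5. Compare Cc with the x-intercept of PEG-free pelleted versus total protein. Expect similar values, although crowding can separate them.
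6. Calculate max(0, 1 − Cc/T) for both, where T is the cellular concentration. Treat these fractions as rough, because cellular salt and filament dynamics differ from the assay's.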